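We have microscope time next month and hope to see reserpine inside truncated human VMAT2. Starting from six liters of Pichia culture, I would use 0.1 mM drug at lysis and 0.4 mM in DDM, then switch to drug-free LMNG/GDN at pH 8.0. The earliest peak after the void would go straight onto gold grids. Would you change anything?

Dose again before freezing, with 100 µM reserpine for 2 hours on ice. Your extraction doses push some VMAT2 into a complex with yeast cytochrome c oxidase, which elutes early but purifies empty, so that peak signals neither occupancy nor an oligomer. Keep it, since it images well and takes up reserpine after purification without any proton gradient.

Not every lab sees the same thing, so measure drug per transporter by LC-MS before and after redosing, with free drug removed and micelle background subtracted. Put the twice-dosed complex on your grids.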